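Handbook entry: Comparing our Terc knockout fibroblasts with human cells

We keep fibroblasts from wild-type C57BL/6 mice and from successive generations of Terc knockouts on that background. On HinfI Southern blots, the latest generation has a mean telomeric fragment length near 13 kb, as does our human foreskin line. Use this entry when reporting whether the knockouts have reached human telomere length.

Mouse HinfI fragments carry roughly 10 kb of subtelomeric DNA, against a few kilobases in humans, so matching smears conceal much shorter mouse repeats.

1. Run equal amounts of digested wild-type and knockout DNA together, so that signal tracks repeat content.
2. Fit mean fragment length M against total telomeric signal I as M = S + kI. Zero signal means no repeats, so S estimates the subtelomeric length.
3. Report M − S with its uncertainty, because a footnote leaves the number wrong.
4. Subtract the human line's own offset, so that both values describe repeats.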